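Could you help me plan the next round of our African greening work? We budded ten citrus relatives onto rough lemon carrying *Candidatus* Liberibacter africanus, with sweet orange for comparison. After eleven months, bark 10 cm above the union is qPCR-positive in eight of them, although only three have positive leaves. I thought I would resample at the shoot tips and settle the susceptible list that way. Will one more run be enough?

Tip samples won't settle it. With the Asian species, stems on infected stocks can be positive right to the apex, occasionally as strongly as sweet orange, while leaves stay negative and budwood transmits nothing. The stock probably supplies bacteria, whose DNA amplifies whether they are alive or dead. Applying this to your species is an inference, so check it by taking sweet orange through this plan too.

1. Verify that every rough lemon is infected.
2. Mark the five entries with only bark positives as unresolved. Keep assaying midribs and flush separately from stems, ideally for two years.
3. Graft two 3–5 cm apical pieces per plant onto healthy sweet orange. Tip-prune the recipients at three months and assay their leaves at 12 and 24 months.
4. Finish by cutting scions to 5 cm above the union and assaying new leaves 30 days later.

List an entry as susceptible if its leaves are reproducibly infected or it transmits like sweet orange. Retain and monitor those with negative leaves, regrowth and recipients, provided the controls became positive.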